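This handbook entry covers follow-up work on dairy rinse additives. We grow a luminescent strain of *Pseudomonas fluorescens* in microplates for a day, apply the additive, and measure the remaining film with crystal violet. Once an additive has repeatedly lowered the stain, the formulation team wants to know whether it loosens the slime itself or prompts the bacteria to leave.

These films are already established, so preservative-strength sodium azide may leave them responsive.

1. Titrate 0.5–10% (w/v) azide, reading luminescence every 15 minutes, to find the lowest dose sustaining background signal. About 6% for 2 hours is a provisional guide from *Salmonella*.
2. Pretreat, then compare additive with vehicle, with and without continued azide, because inhibition reverses.
3. Confirm that azide alone preserves biomass and that washout restores any blocked dispersal, which supports a need for active cells.

Azide can kill. Weigh it in a hood, and rinse it away before acidic staining steps.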